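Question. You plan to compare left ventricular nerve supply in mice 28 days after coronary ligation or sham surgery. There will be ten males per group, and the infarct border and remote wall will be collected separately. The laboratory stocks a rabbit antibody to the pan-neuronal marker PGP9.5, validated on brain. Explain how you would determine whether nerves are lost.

Model answer. The marker earned its reputation in one organ and is being applied to another. Cells that the validation never examined may also carry it, inflating the population of interest. In dog mast cell tumors, for example, software that counts every nucleus stained for a proliferation marker includes inflammatory and supporting cells, and so can exaggerate tumor growth.

Here the extra contributors are cardiomyocytes. Their PGP9.5 is known to increase after infarction, especially at the border, so total signal could suggest sprouting while nerves disappear.

PGP9.5, or UCHL1, is not neuron-specific in heart. On limited evidence, myocytes supply about 70–85% even in healthy mice, so a homogenate blot fails for the shams too. I would section matched regions and co-stain for PGP9.5, cardiac troponin T to identify muscle, and tyrosine hydroxylase to confirm sympathetic fibers. After setting thresholds against myocyte staining in each group, I would count only fiber-shaped profiles outside myocytes. I would report fiber area per myocardial area, averaged per heart, together with myocyte size, because hypertrophy dilutes fiber density.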